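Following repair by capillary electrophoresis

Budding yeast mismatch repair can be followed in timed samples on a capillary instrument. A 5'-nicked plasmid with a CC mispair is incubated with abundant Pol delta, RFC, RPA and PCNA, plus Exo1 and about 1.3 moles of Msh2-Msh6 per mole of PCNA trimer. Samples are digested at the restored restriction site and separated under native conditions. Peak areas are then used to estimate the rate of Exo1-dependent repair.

Subtracting a polymerase-only time course would understate this rate. That control accumulates strand displacement product, identifiable by a flap that alters one fragment's migration, slowing it on a gel. A modest excess of Msh2-Msh6 over PCNA almost eliminates this route through PCNA interaction, independently of mispair binding. Product thus nearly disappears when Msh2-Msh6 is included and reappears in mature form with Exo1. Run all three time courses, using the polymerase-only sample to locate the flap peak. At each time, subtract the Msh2-Msh6 reaction lacking Exo1 from the complete reaction.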